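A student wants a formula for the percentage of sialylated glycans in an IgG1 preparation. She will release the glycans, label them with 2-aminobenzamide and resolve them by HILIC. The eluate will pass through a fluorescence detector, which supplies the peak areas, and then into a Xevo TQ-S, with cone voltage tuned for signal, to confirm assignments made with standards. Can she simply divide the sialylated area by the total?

Normalize the fluorescence areas, just as she intends. Each glycan carries one label, so its area A is approximately kn, where n is its amount and k is a shared response factor. Dividing cancels k, giving percent sialylated = 100 × ΣA(sialylated)/ΣA(all).

When areas come from ions, as with Lys-C IgG1 Fc glycopeptides on this spectrometer, in-source sugar loss can distort them and call for gentler heat, gas and capillary voltage. Her areas are recorded before anything reaches the source, so no source setting can alter them. She should report the ordinary ratio.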